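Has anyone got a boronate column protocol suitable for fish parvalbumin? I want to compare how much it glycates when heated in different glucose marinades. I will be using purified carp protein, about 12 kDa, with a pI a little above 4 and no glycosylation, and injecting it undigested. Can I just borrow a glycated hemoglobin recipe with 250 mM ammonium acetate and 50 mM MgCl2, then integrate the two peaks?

I would begin with 100 mM ammonium acetate at pH 8.6 and no magnesium, and I would put unheated parvalbumin in every series.

Your borrowed recipe is known to cause trouble for a roughly 20 kDa protein that is also acidic and free of glycans. With hardly any glycation, it produces a big bound peak at 250 mM, versus a few percent at 100 mM. Magnesium chloride boosts the peak as well. That extra protein is likely sticking nonspecifically. Its heat-stressed samples also bind less at 100 mM, but they stay well above the control and little glycated protein runs through. Whether this carries over to parvalbumin on your column needs a short test.

1. Set aside unheated protein and heat another portion with glucose. Remove free sugar from the samples by buffer exchange.
2. Inject each in duplicate at 100 mM and at 250 mM, both at pH 8.6 without magnesium. Resist going under 100 mM, because that costs repeatability.
3. Once the flow-through has cleared, elute with 400 mM sorbitol in whichever buffer you loaded in. Skimping gives a smaller peak, presumably because some glycated protein stays put. I can't promise that 400 mM removes every trace.
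4. Wash with 100 mM acetic acid and re-equilibrate.
5. Calculate bound area divided by bound plus flow-through area. This approximates glycation. In the protein I mentioned, an unglycated stress product 18 Da lighter than the parent still binds at 100 mM.
6. If your unheated sample stays high, or the heated one is no longer distinct, collect both peaks for intact mass spectrometry before settling on conditions. Look for glucose adducts at +162 Da or unexpected glycans.

If unheated parvalbumin hardly binds at 250 mM, that strength is fine. If it binds strongly there, and 100 mM brings it to a few percent with the heated sample reproducibly above it, compare your marinades at 100 mM.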